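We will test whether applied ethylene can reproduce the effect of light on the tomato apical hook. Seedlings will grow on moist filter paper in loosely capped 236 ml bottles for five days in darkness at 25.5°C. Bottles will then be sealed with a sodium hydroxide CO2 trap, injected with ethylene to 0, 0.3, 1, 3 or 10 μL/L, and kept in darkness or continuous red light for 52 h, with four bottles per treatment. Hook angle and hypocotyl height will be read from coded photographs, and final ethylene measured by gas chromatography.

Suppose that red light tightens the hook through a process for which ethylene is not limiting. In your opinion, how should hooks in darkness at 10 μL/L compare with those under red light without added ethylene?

Let's start with what our assumption buys us. If red light tightens the hook through a step that ethylene doesn't limit, adding ethylene in darkness won't switch that step on. To match the red-light hooks, the gas would have to bend them just as far by a separate route.

Could it? We know ethylene exaggerates the hook in dark-grown pea and Arabidopsis, and 10 μL/L is a large dose, so some tightening is possible. But light opens the hook in those plants, whereas here it closes it, so we can't simply borrow their response. We are also treating five-day-old hooks that have already formed in the presence of their own ethylene. An independent effect would have to supply the whole light-induced increase, and nothing here gives us reason to expect that much.

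Next, let's look at the sealed bottles. Over 52 h the seedlings will release ethylene, so our zero means only that none was added. Could red light be working by raising that background? That would require ethylene to be limiting, which we've assumed it isn't. Accumulation might blur the low end of the dose series, but a modest batch of seedlings in 236 ml should stay well below 10 μL/L, and our final gas readings will show the actual level. The sodium hydroxide removes CO2 without appreciably absorbing ethylene.

So we should expect the dark hooks at 10 μL/L to remain more open than those under red light without added ethylene. They may shift somewhat from the dark controls, but they should fall short of the light-induced tightening. We should also see shorter, thicker hypocotyls than in the dark controls, telling us that the gas reached the seedlings and acted on them without reproducing the effect of light on the hook.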